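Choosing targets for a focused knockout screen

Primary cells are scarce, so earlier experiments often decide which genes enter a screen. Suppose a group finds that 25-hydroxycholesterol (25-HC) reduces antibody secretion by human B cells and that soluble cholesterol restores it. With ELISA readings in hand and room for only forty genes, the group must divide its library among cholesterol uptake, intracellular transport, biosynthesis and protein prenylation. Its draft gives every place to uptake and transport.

Ordering that library could discard the very genes that matter. The draft treats rescue as proof that only finished cholesterol is needed, which assumes that synthesis remained suppressed. Yet soluble cholesterol can reverse the repression of SREBP-2 targets by 25-HC, potentially restoring intermediates too. How widely this extends beyond T cells is uncertain.

Before selecting genes, split each donor's B cells among vehicle, 25-HC, cholesterol and combined treatment. Assay LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR. Relative expression is 2^(−ΔCt) divided by the corresponding donor's vehicle value, with ΔCt defined as target minus reference Ct.

Let the combined treatment guide the library. If secretion returns while expression stays depressed, bypass is likely and an emphasis on cholesterol handling is reasonable. If expression also returns, the rescue gives no grounds for dropping biosynthesis or its branches.

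Places can then be allocated by direct tests. Inhibition by atorvastatin, titrated around 5 µM and reversed by 250 µM mevalonate, favours retaining pathway enzymes. Mimicry by prenyltransferase inhibitors favours retaining prenylation genes.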